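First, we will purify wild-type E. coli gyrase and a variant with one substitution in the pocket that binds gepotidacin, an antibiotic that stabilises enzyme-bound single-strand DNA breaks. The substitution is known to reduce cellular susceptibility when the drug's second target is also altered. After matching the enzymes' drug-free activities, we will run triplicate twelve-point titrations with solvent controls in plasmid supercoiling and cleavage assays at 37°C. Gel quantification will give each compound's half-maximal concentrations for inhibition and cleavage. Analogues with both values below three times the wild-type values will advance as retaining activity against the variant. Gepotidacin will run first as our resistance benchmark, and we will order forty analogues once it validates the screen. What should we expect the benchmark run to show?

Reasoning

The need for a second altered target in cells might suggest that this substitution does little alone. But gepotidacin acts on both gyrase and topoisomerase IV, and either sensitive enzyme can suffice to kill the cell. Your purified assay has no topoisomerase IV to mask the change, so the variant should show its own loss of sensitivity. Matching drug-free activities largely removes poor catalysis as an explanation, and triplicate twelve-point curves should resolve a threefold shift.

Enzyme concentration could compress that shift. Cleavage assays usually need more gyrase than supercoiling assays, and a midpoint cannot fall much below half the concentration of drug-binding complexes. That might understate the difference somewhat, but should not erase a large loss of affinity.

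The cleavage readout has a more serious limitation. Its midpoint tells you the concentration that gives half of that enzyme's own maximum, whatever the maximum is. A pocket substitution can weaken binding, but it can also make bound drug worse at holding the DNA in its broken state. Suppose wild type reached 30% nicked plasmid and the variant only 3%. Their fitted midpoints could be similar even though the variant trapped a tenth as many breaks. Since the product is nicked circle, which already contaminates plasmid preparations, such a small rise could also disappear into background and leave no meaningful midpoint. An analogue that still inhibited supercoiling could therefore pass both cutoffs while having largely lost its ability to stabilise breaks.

Could gepotidacin itself be such a compound? The cellular result says that it does less harm through this gyrase, but not that it binds less tightly. If it still occupies the pocket and stalls the enzyme while rarely holding the DNA broken, supercoiling would be inhibited at the usual concentration. The cleavage midpoint could be normal too, or even appear lower, because a nearly flat curve constrains it so poorly. Weaker binding would shift the curves instead, and nothing you have described tells me which mechanism applies.

You should therefore be prepared for the benchmark to pass both cutoffs as active while producing far less nicked DNA with the variant. Before ordering analogues, titrate both enzymes to saturation at matched concentrations, subtract each one's drug-free nicking, and compare the plateaus as percentages of input DNA. Advance compounds only when both plateau and potency are preserved, and confirm that gepotidacin fails this revised rule. I am only moderately confident about the pattern you will see, but sure that midpoints alone cannot establish retained activity.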